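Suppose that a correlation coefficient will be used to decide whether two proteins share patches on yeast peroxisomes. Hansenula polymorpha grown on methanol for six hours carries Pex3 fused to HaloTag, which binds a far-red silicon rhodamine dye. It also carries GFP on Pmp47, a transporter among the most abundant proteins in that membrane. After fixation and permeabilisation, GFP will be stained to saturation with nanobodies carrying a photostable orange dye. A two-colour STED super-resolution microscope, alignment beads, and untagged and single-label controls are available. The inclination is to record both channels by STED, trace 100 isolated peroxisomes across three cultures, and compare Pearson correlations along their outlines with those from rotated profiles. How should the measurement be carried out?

The two dyes will probably share a depletion beam near 775 nm, which makes their alignment good, and beads can reveal any remaining offset. Patches created by staining are also unlikely, because nanobodies are monovalent and are added after fixation. Bleed-through from the abundant Pmp47 label could inflate the correlation, but the single-label controls will measure it directly.

Those controls cannot show what happens when the dyes sit together. Saturating an abundant transporter puts many orange dyes in the membrane, some probably within a few nanometres of Pex3. Orange emission overlaps silicon rhodamine absorption, so at that distance energy can pass to the far-red dye. A photostable donor can keep supplying it throughout the scan. Meanwhile, the depletion beam is on, and an excited dye that absorbs this intense light can be destroyed. Recording Pmp47 could therefore bleach the Pex3 label, fastest where Pmp47 is closest and densest.

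That loss would not be a uniform dimming, which Pearson correlation ignores. It would selectively erase Pex3 from shared patches, pushing the coefficient towards zero or below. Rotated profiles would not expose the bias, and 100 peroxisomes would only reproduce it more precisely. Line interleaving offers incomplete protection, since the excitation spot spans several lines and reaches molecules before they are recorded. The reverse order is much safer, because red excitation barely excites the orange dye.

Selective bleaching is a credible risk, although its size here is uncertain. The measurement should record the complete far-red STED image first, with orange excitation off even during searching and focusing, and then record Pmp47. As one precaution, repeat the far-red image on a few double-labelled cells, with and without an intervening orange scan, and compare the loss with that in Pex3-only cells. As a second, use beads in the field to correct drift between frames. The planned comparison with rotated profiles can then be applied to the first image of each channel.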